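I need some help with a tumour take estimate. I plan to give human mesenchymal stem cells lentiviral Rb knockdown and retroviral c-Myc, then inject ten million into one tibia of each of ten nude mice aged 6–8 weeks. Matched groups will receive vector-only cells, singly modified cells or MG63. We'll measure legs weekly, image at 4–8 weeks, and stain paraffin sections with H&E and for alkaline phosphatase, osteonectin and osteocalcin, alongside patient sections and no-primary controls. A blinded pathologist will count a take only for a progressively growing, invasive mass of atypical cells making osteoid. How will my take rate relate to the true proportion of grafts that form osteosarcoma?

I first wonder whether the mouse could supply the bone being scored. Puncturing a tibia provokes callus, and grafted cells can stimulate host bone formation. Vector-only controls share the injury, but that background need not cancel exactly, because a growing graft may provoke more reaction. The three bone markers would not settle this, since reactive osteoblasts express them too, and patient sections and no-primary controls do not establish species.

To inflate the count, though, host tissue would have to grow progressively, invade and contain atypical cells making osteoid. Callus matures and subsides, while a new mouse osteosarcoma within eight weeks is very unlikely. Reactive bone around an undifferentiated human tumour is a closer mimic, but requiring the atypical cells themselves to make osteoid addresses that. A human-specific nuclear stain would resolve any ambiguous section.

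I also consider missed takes. A small, slow lesion or sparse osteoid could fail the criteria, so I would section every injected tibia at several levels. With ten million cells, strongly transformed grafts should generally declare themselves in this period, although late tumours will be missed. MG63 takes inconsistently and often makes little osteoid, so I would not use it to calibrate sensitivity.

I expect your take rate to be a fair estimate of the proportion of grafts forming osteosarcoma in these mice by the endpoint, with any bias small and more likely downward. Host bone should not materially inflate it. The main limit is precision, since five takes in ten would have a 95% interval of roughly 20–80%.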